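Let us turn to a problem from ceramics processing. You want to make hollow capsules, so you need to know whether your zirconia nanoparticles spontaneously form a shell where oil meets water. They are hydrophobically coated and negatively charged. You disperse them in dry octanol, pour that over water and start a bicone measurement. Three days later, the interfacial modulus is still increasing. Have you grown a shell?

Most people would first presaturate the octanol to eliminate water transfer. Yet water itself may aggregate the particles, dropping them onto an interface that repels them. The bicone reads that pile as stiffness, and presaturation could build it sooner. The evidence is indirect and concerns silica, so check your zirconia. Stand dispersions in dry, damp and saturated oil, and dry oil over water, for three days, matching the cell's material and depth. Follow cloudiness and particle loss. Then test adsorption separately, looking for pendant drop tension below a particle-free blank, with impurities excluded.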